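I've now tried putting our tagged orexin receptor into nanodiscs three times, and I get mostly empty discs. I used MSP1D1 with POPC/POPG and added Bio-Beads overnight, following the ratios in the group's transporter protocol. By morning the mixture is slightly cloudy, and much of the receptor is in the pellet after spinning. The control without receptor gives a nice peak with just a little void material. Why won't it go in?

Most likely your receptor aggregates as the detergent comes off, before a disc can form around it. The good control says your MSP and lipids are basically fine. I'd consider these causes, in order:

- The receptor may be unstable during assembly. Keep a tight ligand present throughout, such as 10 µM suvorexant if an antagonist suits your experiment. Use fresh, monomeric SEC fractions and work at 4 °C.
- Detergent removal may be too abrupt. Incubate the mixture for an hour first, then add damp Bio-Beads in three portions an hour or two apart, to about 0.5 g/mL in total. Rock gently overnight.
- The transporter ratios may not transfer. Receptor displaces lipid and brings extra detergent, and surplus lipid forms cloudy vesicles that can carry it into the pellet. Start near 1:10:500 receptor:MSP1D1:lipid, and try 40, 50 and 60 lipids per MSP. The lipid stock should be completely clear in cholate, with about 15 to 25 mM cholate in the final mixture.

The quickest test is to leave three small samples overnight: receptor in its own buffer, the full mixture without beads, and the full mixture with beads. Spin them and run supernatants and pellets on a gel. Loss in the first implicates the prep itself. Loss starting in the second suggests cholate sensitivity, so dissolve the lipids in DDM/CHS instead. Loss only with beads points to removal rate or ratios. If your receptor is in LMNG, which Bio-Beads remove poorly, try a DDM/CHS prep.

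Mostly empty discs are normal even when this works, since ten MSPs per receptor leaves at least 80% empty. Pull out the loaded ones using the receptor's tag before SEC, and judge success by receptor recovery and ligand binding. If both proteins are His-tagged, cleave the MSP's tag first.

If it still precipitates, try the roomier MSP1E3D1, or extract directly from membranes with SMA or DIBMA.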